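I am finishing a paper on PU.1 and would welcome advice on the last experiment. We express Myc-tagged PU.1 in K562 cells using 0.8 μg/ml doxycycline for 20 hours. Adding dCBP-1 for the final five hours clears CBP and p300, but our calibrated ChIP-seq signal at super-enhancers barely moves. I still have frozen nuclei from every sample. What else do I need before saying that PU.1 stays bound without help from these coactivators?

Thaw those nuclei and quantify the Myc tag by western blot. Five hours of degrader may have raised production from your construct, with the additional PU.1 offsetting poorer binding. Spike-in calibration would leave this hidden. Support for the effect is limited, so let the blot decide. Equal levels support your claim for that interval. If PU.1 rose, titrate doxycycline downward in degrader-treated cultures until nuclear protein equals the vehicle level, then repeat the ChIP with a parallel blot. Do not simply divide by expression, since binding need not scale linearly.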